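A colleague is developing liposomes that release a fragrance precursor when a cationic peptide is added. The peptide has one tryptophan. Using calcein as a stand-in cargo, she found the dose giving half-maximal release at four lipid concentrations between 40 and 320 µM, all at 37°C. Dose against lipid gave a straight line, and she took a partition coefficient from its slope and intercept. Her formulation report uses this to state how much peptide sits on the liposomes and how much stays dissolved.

The line supports her dosing advice, but the bound and dissolved amounts need their own measurement. Release depends on events after binding, so even an excellent fit yields only an apparent coefficient. It can be severalfold above the fluorescence value, enough to make mostly dissolved peptide look mostly bound. Evidence for that gap is narrow, so she should test it and apply no correction factor.

She should repeat her incubations with cargo-free liposomes, keeping the concentrations, buffer, temperature and timing. She then records stirred emission spectra with 280 nm excitation and subtracts liposome blanks. A known peptide solution in buffer, fitted with one log-normal band, serves as the standard. Each sample gets two bands: one with the standard's position and width, and one unconstrained, which should come out blue-shifted.

Dissolved peptide F is the standard's concentration multiplied by the sample-to-standard ratio of free-band amplitudes. With total peptide P and lipid L, bound peptide per lipid is (P − F)/L. Her report should interpolate between measured formulations, since partitioning can rise and fall with either concentration.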